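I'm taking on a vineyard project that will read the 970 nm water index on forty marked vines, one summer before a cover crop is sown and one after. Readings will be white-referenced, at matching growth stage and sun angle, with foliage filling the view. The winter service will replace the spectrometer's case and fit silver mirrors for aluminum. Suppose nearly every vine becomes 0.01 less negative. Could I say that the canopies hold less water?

Most people would worry about the cover crop entering the picture, but vine foliage fills the view.

More troubling is that all my replicates share one state of the apparatus before, and another after. An influence common to a whole batch can't show up as disagreement within it. Psychologists find that some scores of attention to shapes versus details are consistent within a sitting but retest poorly, probably because a temporary state affects the entire sitting.

Each summer is one sitting for my spectrometer. Forty vines moving together would feel like forty confirmations, yet a 2% rise in the measured ratio of 970 to 880 nm reflectance would do the same. I could report drying that never occurred, or understate it if the offset ran the other way. With only sparse evidence from wheat, I can merely suspect this in vines.

Still, changed mirrors or gratings can shift this index even with a white reference, so I couldn't draw the conclusion as planned. Before the service, I'll borrow a unit with the future optics and read watered and dry vines simultaneously with both, matching geometry, panel and smoothing. I'll convert to one scale by the mean difference, or by Deming regression if it varies with the index, and check on other vines. Only a change beyond the combined calibration and sampling uncertainty will count as drying.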